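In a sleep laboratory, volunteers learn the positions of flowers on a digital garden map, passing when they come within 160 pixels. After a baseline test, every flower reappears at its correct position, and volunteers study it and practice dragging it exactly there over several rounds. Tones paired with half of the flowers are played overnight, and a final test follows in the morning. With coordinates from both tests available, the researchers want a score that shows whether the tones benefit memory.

A hurried analysis of movement between the two tests would count successful learning as forgetting here. Someone who misses by 70 pixels at baseline, studies the answer and responds perfectly next morning would be charged with 70 pixels of loss. The appropriate score follows from how each response arises.

Write the baseline response as the vector B = T + b + n1, where T is the true position, b is a personal offset left by permissive training, and n1 is response noise.

If nothing corrects that offset, the morning response is M = T + b + f + n2, where f is the overnight change and n2 is fresh noise. The length of M − T then mixes f with b, and subtracting baseline error cannot separate them because lengths omit direction. In such designs one scores the length of M − B = f + n2 − n1, from which b cancels.

These volunteers, however, restudied the true positions after baseline. The memory available to the tones has been updated, so approximately M = T + f + n2. It follows that:

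M − B = f + n2 − b − n1

M − T = f + n2

Measuring from baseline now introduces an outdated offset and extra noise. Even if the correction is incomplete, B no longer records the memory taken to bed. Ordinary distance from the target is the right score, and the usual analysis applies.

1. Compute each flower's error at both tests as sqrt((x − xT)² + (y − yT)²).

2. Check that cued and uncued flowers had similar baseline errors, as an indication of comparable difficulty.

3. Average morning error separately for each volunteer's cued and uncued flowers.

4. Subtract the cued mean from the uncued mean, and test these differences against zero across volunteers.

5. Report the average difference with its confidence interval. A positive value means that the tones left memory more accurate.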